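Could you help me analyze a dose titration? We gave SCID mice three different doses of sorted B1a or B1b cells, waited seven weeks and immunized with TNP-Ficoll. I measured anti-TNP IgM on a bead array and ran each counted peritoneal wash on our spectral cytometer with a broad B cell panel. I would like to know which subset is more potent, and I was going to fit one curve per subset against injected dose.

Hold off on those curves, because injected dose may no longer describe your mice. B1a recipients can accumulate B1b cells while B1b recipients change little, pulling the curves together despite a real difference. Scaling by total recovered B cells won't separate them.

Start with the unmixed files. Select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events, then split on CD5 against a staining control and intact wild-type cells. Multiply each subset's fraction of live cells by the wash's live count, giving two numbers per animal. Plot them by injected subset and dose. The evidence for drift is thin and other labs' findings vary, so this is your check. If the phenotypes held, fit your curves.

If they didn't, plot anti-TNP IgM against CD5-positive and CD5-negative counts separately. Calculate Spearman correlations, and look within arms and doses, since dose alone can produce a pooled trend. IgM that tracks CD5-negative counts in both arms implicates B1b-phenotype cells, unless total B1 number does just as well. You would need marked donors to learn where those cells came from.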